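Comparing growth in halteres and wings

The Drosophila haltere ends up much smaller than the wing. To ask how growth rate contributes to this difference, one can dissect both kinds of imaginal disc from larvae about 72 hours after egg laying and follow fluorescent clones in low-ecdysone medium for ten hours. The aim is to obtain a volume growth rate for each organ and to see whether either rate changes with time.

A quick comparison could report a difference in tolerance of culture as a difference in developmental growth. Low-ecdysone medium was devised chiefly for older discs, and young tissue may slow in it without visible damage. One candidate cause is extracellular adenosine, an inhibitor of fly cell proliferation that larvae clear enzymatically. The key precaution is therefore to supply adenosine deaminase (ADA). Its reported benefit in young wing discs is qualitative, and its use in halteres is an extrapolation that needs a pilot.

1. Induce sparse cytosolic GFP clones 12 hours before dissection.
2. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
3. On the day, add 20-hydroxyecdysone to 20 nM and ADA to 8.3 ng/ml, using 41.5 µl of a fresh 10 µg/ml dilution. Note the specific activity, since enzyme and serum lots vary and may require titration. Omit methoprene, which reportedly does not help young wing discs.
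4. For the pilot, place sibling discs of each type in ADA or vehicle from dissection onward. Reserve some unimaged discs as phototoxicity controls.
5. Mount the discs beneath a porous polycarbonate membrane on spacers about 50 µm thick. Take spinning disk stacks with 1 µm steps every 10 minutes at 22 °C. Imaging at 25 °C or beyond 12 hours needs separate validation.
6. Segment clones in three dimensions, because thickening and bending make area misleading. Average three consecutive frames for each hourly volume.
7. Calculate ln(V₂/V₁)/(t₂ − t₁) for every hour and plot the series, since a single mean can conceal a stall. Score late mitoses too.

If ADA extends growth, the earlier plateau depended on the medium, and the organs should be compared with the enzyme present. If a stall persists, examine oxygen, compression and insulin signalling before proposing an intrinsic limit.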